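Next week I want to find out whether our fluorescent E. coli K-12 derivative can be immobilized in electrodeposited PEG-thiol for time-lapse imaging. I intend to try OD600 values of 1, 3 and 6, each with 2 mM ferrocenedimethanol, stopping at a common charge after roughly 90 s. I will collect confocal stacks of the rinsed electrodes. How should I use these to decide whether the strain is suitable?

A quick verdict from that series could reject a perfectly usable strain. At 2 mM mediator, E. coli entrapment is weak throughout OD600 1–6, even though charge passes. All three densities could look poor because of the one setting you never varied.

Test suitability at 5 mM ferrocenedimethanol, where entrapment is strong. Use 50 mg/mL 4-arm thiolated PEG in phosphate buffer at pH 7.4, and apply +0.8 V on indium tin oxide. A 60 s run should give around 60 µm. Start every sample at the same interval after loading, or settling may masquerade as a difference between conditions.

If you still prefer 2 mM, make a pair of gels from one culture at 2 and 5 mM, stopping at equal charge. Compare their thickness and trapped-cell fluorescence after rinsing. Expect the 2 mM gel to hold far fewer cells despite its longer run. Adopt it only if it matches on both counts, and judge the strain on the 5 mM gel.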